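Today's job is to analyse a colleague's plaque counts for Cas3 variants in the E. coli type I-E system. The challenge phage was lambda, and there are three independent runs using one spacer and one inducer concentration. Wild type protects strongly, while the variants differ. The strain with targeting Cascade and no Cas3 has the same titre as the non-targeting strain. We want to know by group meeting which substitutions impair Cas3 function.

Does protection in these cells actually require the protein we mutated? That can fail when Cascade stops a phage simply by binding, as type I-F1 Cascade can with M13. A useless nuclease then looks as good as a working one, and plasmid transformation against a Cascade-only baseline is needed to tell them apart.

Our counts already settle the question. Targeting Cascade without Cas3 gives no protection with this phage, spacer and induction level. The drop in plaques depends on Cas3, so I can analyse the plates in the ordinary way.

For each run, I will divide each variant's targeting titre by the matching non-targeting titre. I will plot those efficiencies on a log scale beside wild type, showing all three replicates. Variants consistently above wild type are impaired, and those near one provide no detectable defence. Where a plate has no plaques, I will give the detection limit.

No extra assay is needed for this question. I will present the ranking as Cas3 function in cells under these conditions.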